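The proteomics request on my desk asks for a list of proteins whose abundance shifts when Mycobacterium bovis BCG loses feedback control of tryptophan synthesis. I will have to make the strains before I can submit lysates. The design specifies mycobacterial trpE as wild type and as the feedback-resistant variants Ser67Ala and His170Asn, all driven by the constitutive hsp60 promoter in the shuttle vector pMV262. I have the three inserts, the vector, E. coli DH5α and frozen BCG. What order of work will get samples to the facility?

Ordinarily I would build everything in DH5α and transfer finished plasmids to BCG, but that would leave me with only my reference strain. Ser67Ala and His170Asn under hsp60 in pMV262 consistently fail to clone in DH5α, whereas wild-type trpE clones. Both variants can be obtained by putting the ligations directly into BCG, so my schedule has to be built around that.

1. I'll start the BCG culture first and have competent cells ready before I ligate the variants.
2. While it grows, I'll make and sequence the wild-type plasmid through DH5α.
3. For the variants, I'll give the cut vector 30 minutes with 0.5 µL alkaline phosphatase, purify it and ligate. Self-ligated vector is costly when colonies take weeks to appear.
4. I'll desalt each ligation and electroporate it into BCG, beginning with the standard settings of 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. The wild-type plasmid can go into a separate aliquot that day.
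5. After recovery in antibiotic-free broth, I'll plate all the cells, because I can't predict how efficient the direct route will be. Selection takes three weeks at 37°C on 7H11 with 25 µg/mL kanamycin.
6. I'll screen colonies using one primer in the vector and one in the insert. BCG has its own trpE, so two internal primers would make empty clones look positive. Restriction digestion and sequencing will confirm each construct.
7. I'll grow replicate cultures of the verified strains to the same density and prepare lysates together. The facility can then compare each variant with the wild-type construct to produce the protein list.

The delivery date must allow for the initial culture, three weeks on plates, verification and expansion. I'll tell the facility that today and thaw the BCG this afternoon.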